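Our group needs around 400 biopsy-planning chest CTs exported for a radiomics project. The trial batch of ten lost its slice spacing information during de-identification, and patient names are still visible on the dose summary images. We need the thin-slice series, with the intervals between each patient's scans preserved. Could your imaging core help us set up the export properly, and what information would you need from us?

Yes, this should be fixable in the export settings, and I'd repeat the ten cases before releasing the rest.

The spacing was probably stripped by an overly aggressive de-identification profile. Keep Image Position (Patient), Image Orientation (Patient), Pixel Spacing and Slice Thickness, along with the rescale values, kernel and acquisition settings. If positions are already missing before de-identification, export the original DICOM series from PACS again.

The names are burned into the pixels, so exclude dose summaries, other secondary captures and structured reports, and admit only original axial thin-slice series. Preserve intervals with one random date offset per patient, applied to all their scans, and remap UIDs consistently. RSNA CTP can handle this.

We would need the following from you:

- Send patient identifiers, accession numbers and scan dates through an approved secure route.
- Provide the ethics or governance approval and name the linkage key holder.
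- Specify slice thickness (typically 1.5 mm or less), kernel, contrast phase and what to do when no thin series exists.
- Tell us the destination, format, deadline and any clinical dates needing the same shift.
- Include the trial's software and settings.

Restrict access to the first batch and tell your privacy lead, as it remains identifiable. Approve the full export once the repeat loads in your radiomics software with correct spacing, intact intervals and no identifiers.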